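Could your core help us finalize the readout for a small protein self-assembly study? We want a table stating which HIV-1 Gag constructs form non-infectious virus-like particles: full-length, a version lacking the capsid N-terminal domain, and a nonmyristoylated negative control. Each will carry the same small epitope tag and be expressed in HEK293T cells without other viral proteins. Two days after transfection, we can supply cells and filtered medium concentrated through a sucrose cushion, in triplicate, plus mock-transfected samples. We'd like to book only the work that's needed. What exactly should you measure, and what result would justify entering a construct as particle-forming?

The economical option would be an anti-tag blot of cells and pelleted medium, so let me see whether that supports your table. It shows that Gag was made and left the cell in something that sediments. Calling that material a particle assumes that Gag assembled into a shell, yet HEK293T cells also release vesicles that pass through filters and cushions and can carry membrane-bound protein.

Would your controls expose that? The mock has no tag, so its vesicles are invisible on the blot. Nonmyristoylated Gag binds membranes poorly, so it helps exclude leakage and free aggregates, but it could be negative for both budding and passive vesicle loading. Protease protection would not settle it, since both structures have membranes, and their densities overlap too.

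This matters most for the deletion. It retains the membrane anchor, the capsid C-terminal domain and nucleocapsid, so it may well assemble, but it could also be released as disordered material in vesicles and give the same band. Poor expression will be evident in the lysates, the shared tag avoids losing an antibody epitope, and without viral enzymes or a genome you need no infectivity or maturation assays.

I would therefore book the anti-tag blot on all lysates and pellets, plus cryo-electron microscopy of the pellets from all three constructs and the mock, scored blind at matched input. Enter a construct as particle-forming when it reproducibly releases Gag above the nonmyristoylated control and yields enveloped particles with a dense protein layer beneath the membrane, like immature Gag shells and absent from mock. Allow the deletion a thinner layer or a different diameter. A pellet band without such structures should be entered as “released, assembly not demonstrated.” I cannot predict the deletion's morphology, but I am confident that blotting alone cannot establish it.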